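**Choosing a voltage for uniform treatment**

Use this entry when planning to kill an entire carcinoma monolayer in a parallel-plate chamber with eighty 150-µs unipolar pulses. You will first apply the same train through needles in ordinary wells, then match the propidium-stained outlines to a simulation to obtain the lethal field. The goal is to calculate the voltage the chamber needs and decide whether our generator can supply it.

A hasty estimate could overstate the voltage and rule out an adequate generator. Lesions peak at 2–4 hours and may then shrink, so next-day borders can inflate the threshold and everything calculated from it.

1. Calibrate with a 1.2-mm cathode and a 0.5-mm anode, 2.2 mm between centers. At this pulse length, lethal trains cover a thin cathode with bubbles absent from the simulation.
2. Stain with 75 µM propidium at 2–4 hours to catch the full lesion.
3. Find the border sideways from the anode center, perpendicular to the electrode pair. Multiply your geometry's simulated 1-V field there by the needle voltage to obtain the threshold.
4. Look for gas and compare separate early, 24-hour and unpulsed wells, because not every lab sees the same behavior. Try more cathode width for lingering gas, and use later staining if lesions expand.
5. If lesions shrink, confirm death with another viability assay. Stained cells might recover, making the early threshold too low.
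6. Multiply the threshold in V/cm by the plate gap in centimeters. Accept the generator if it comfortably exceeds this minimum voltage under load.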